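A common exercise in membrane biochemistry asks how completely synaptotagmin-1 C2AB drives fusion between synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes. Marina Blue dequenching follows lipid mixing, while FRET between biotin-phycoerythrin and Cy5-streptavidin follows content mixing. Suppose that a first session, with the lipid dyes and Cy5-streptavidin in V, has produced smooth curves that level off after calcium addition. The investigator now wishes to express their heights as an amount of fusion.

The heights cannot yet be interpreted, because both may be much lower when the populations exchange probes. Repetition and leakage controls leave this dependence hidden. The decisive test is to run both orientations with matched liposomes.

1. Prepare four batches. V1 and T2 receive 1.5 mol% each of Marina Blue-PE and NBD-PE, plus trapped Cy5-streptavidin. T1 and V2 receive trapped biotin-phycoerythrin.
2. Begin symmetrically, with 1:600 protein:lipid, 4 µM of each content probe during loading, and 0.25 mM lipid per population in the reaction.
3. Compare V1 with V2 and T1 with T2 for size, lipid concentration and protein incorporation. Compare spectra of batches sharing probes, with and without detergent. Mismatches could imitate an orientation effect.
4. Run V1 + T1 beside V2 + T2 in every condition, across independent preparations. Include 5 µM external unlabeled streptavidin, except in the content detergent calibration.
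5. If possible, add an efficient reference reaction containing Munc18-1, Munc13-1, NSF and αSNAP, which should be nearly symmetric.
6. Calibrate lipid FRET at several dye densities in both membranes. Use E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. From starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), roughly 15–20% at 1.5 mol%.
7. Titrate each content probe against the other. Expect Cy5-streptavidin to saturate near 1:1, while phycoerythrin can still increase the signal at fourfold excess.

Report each orientation separately. If they diverge beyond preparation variability, neither result nor their average is the extent of fusion. Lipid transfer and uneven participation are plausible but unproven causes. Agreement supports fusion when accompanied by content mixing and calibration.

The content evidence rests on one probe pair with neuronal SNAREs, lipid composition may matter, and membrane-anchored synaptotagmin remains untested. No universal correction exists, so each system requires this comparison.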